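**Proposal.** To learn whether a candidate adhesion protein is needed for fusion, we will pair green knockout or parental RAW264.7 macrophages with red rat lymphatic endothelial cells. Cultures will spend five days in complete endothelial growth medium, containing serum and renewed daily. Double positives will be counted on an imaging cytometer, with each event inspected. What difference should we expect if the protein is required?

**Review.** Many readers will fear that stuck-together cells will pass as hybrids, but inspecting each image deals with that. My concern is that a requirement is being tested in cells that want for nothing. If a process runs mainly under hardship, both groups sit near the floor and differences shrink. Cholesterol-fed zebrafish larvae, for example, show consistently dark, fatty livers only after about two days of fasting, possibly because fat then shifts to the liver.

Your daily feeding may likewise keep the parental cells from showing what the knockout has lost. I suspect that both will give few hybrids, making an essential protein look dispensable.

This pairing yields under 2% double positives in DMEM with 10% serum, against roughly 30% without serum, for reasons still unproven. Complete endothelial medium is untested, but probably suppresses fusion too, so pilot it beside the following condition before relying on it. Seed macrophages and endothelial cells at 1:2.5 in DMEM with 5% serum. Next morning, wash three times and change to low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. Track survival in starved monocultures, and compare the genotypes after five days with neither serum nor endothelial growth factors.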